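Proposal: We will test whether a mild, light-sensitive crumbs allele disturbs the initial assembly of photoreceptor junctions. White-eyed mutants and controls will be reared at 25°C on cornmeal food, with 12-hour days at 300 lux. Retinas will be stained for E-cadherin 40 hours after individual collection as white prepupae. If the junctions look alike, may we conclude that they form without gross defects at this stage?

Review: Mismatched ages often confound pupal comparisons, but timing each animal from the brief white prepupal stage answers that concern. A negative result from a light-sensitive mutant kept in low light also gives one pause, since an unchallenged pathway can conceal a weakness. In adults with this allele, the lysosomal Arl8 change needs light and vitamin A, probably because rhodopsin turnover supplies the challenge. That assay therefore uses days at 2,100–2,500 lux with dark nights.

For dimness to hide a defect in that way, the cells must have visual pigment for brighter light to act on. At 40 hours, pupal photoreceptors have not yet begun making rhodopsin. Similar staining would thus support the stated conclusion about junctions at this stage, and I recommend proceeding with the lighting as proposed.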